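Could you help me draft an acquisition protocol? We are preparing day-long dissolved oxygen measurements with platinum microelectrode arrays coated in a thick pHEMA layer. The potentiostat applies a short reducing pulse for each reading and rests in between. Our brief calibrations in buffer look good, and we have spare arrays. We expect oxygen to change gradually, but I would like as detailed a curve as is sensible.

My plan starts from one reading an hour, because measuring can itself push these sensors' signals upward. Expect a few percent a day at that pace, and perhaps 60 to 70% at one reading every two minutes. Resting just long enough to restore local oxygen will not prevent it.

First, name the drift you can tolerate, E, in percent. Your allowance is E/k pulses, with k provisionally 0.1% per pulse. Accepting 5% permits 50 readings, or about one every half hour.

Next, use the spares to establish k, since the estimate is loosely supported and depends on design. Keep at least three sensors on half-hourly pulses and three on hourly pulses for a day in air-saturated, protein-free buffer at fixed temperature. Fit the end-of-pulse current magnitude against time, and take k as 100 × slope × interval / starting magnitude.

Adopt the faster schedule only if its drift and sensor spread are acceptable. Finally, bracket each experiment with air-saturated readings, treating a rise as probable pulsing drift and a fall as probable fouling.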